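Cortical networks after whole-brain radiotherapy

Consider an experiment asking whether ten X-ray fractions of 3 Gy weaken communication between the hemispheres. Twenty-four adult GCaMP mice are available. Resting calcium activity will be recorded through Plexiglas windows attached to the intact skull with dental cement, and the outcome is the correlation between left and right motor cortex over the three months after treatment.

Randomize age-matched mice to irradiation or sham anesthesia, complete the course, and only then implant both groups. Image them on the same schedule, letting the unirradiated cohort replace the pretreatment baseline. The order matters because X-rays can degrade a window already in place, and noisier signals correlate less even when the brain is unchanged. Baselines and shams both miss this effect, since both involve unexposed windows. The evidence is preliminary, but a paired design should wait until exposed and sham windows prove equally clear in living mice throughout follow-up.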